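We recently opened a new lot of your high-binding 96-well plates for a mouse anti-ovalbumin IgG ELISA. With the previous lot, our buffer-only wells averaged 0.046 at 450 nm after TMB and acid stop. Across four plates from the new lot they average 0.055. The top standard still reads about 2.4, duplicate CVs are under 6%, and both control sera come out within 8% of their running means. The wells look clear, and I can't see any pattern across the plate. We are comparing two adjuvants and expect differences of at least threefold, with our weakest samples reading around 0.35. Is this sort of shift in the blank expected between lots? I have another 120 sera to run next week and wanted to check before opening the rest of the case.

Yes, a shift of 0.009 is normal between lots, and 0.055 is a healthy blank for stopped TMB. Your weakest samples read more than six times that, and your controls and CVs show that the assay is performing as before. It will not compromise a threefold comparison, so go ahead and open the case.

For next week, use the new lot for all 120 sera and put both adjuvant groups on every plate, with your usual blanks, standards and controls. Note the lot change in your control records so that the small step in the blank is easy to explain later.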